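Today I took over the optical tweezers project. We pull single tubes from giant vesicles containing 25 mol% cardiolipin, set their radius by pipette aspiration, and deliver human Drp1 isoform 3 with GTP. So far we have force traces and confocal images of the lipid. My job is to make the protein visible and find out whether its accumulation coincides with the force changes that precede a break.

The trap will feel all the Drp1, but the detector will see only the labeled share. If I spike in a damaged probe, unlabeled protein could still break the tube, and I would be comparing signals from different populations. I need evidence that the probe works by itself.

First I will choose candidates. Alexa 488 maleimide, used at tenfold excess for an hour at room temperature, practically wipes out lipid-stimulated hydrolysis. BODIPY-FL iodoacetamide can spare it, but raises basal activity, perhaps through aggregation, and has not been shown to support severing. GFP at either end can cost over half the activity. Reports are inconsistent, including on which end is preferable, so I must check here. I will make both monomeric EGFP fusions and inspect solubility and aggregation.

Second comes the decisive assay, with each probe alone and wild type beside it. I will incubate 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Malachite green will give phosphate release rates. If the liposome rate divided by the basal rate is near one, that candidate is out. I will compare absolute rates as well.

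Third, each probe alone gets ten minutes on tubes and must remain bound after washing.

Fourth, I will image one that passes both tests, in the same buffer with 1 mM GTP at 25 °C. If the C-terminal fusion qualifies, 0.5 µM plus 0.5 µM unlabeled Drp1 is a workable start, though not a proven optimum.

Finally, I will use the lipid channel to compare the fraction cut against unlabeled Drp1 at matched radii, reducing the probe's share if needed. Before blaming the tag, I will check composition and aspiration, since adaptor-free fission needs about 20 mol% cardiolipin, declines above a 200 nm radius and fails above 250 nm.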